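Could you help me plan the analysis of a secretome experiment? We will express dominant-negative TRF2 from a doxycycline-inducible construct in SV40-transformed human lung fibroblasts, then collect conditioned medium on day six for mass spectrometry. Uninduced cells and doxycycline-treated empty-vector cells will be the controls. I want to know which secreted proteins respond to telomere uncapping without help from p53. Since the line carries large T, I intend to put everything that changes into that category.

Cells carrying large T can still switch on p53 target genes. In large T mouse fibroblasts, deleting TRF2 raises Cdkn1a and the p53 target set, and proliferation stops. Your human line could go either way, so measure its response before classifying any proteins.

When you collect the medium, harvest the cells beneath it. Confirm expression of the construct and uncapping, for example by staining for 53BP1 foci at telomeres. Then measure CDKN1A, MDM2 and GDF15 by quantitative PCR in triplicate, comparing induced cells with both controls. GDF15 is itself secreted, so your present scheme could file the product of a classic p53 target under "p53-independent".

If the three rise together, the line cannot serve as a p53-null background. That would not prove that p53 is fully active, so consider retesting any important protein that fails to change in nonimmortalized fibroblasts. If they do not rise, take your questions about the p53 response to primary cells.

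Add the RNA harvest to day six, and describe your hits simply as responses to uncapping.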